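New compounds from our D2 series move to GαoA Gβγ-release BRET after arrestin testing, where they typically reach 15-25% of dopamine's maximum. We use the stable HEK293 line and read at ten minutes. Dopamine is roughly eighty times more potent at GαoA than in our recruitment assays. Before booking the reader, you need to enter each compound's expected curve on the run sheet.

1. Predict plateaus of 95-100%. Dopamine's potency shift signals enough amplification for weak agonists to saturate the sensor, so an intermediate estimate will probably fall far short.
2. Test up to 10 µM with free fitted maxima, because full height does not imply high potency.
3. Include aripiprazole, because other labs' findings are mixed. If it matches dopamine, plateaus cannot rank efficacy.
4. Rank efficacy using Gαi1 or arrestin, which amplify less.
5. Assess bias by comparing operational-model transduction coefficients, log(τ/KA), between pathways after subtracting dopamine's, which cancels shared amplification.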